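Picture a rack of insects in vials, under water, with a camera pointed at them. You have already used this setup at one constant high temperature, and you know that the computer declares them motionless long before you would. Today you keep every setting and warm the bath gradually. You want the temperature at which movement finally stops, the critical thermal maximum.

Will the computer be early again? You should actually suspect that it will be late. It still misses small twitches, but warming water can bring bubbles that your old noise threshold never allowed for. Just one, after coma, becomes the last movement. Multiply that delay by the heating rate and you have your overestimate. The evidence is thin, and your rig may differ. So score some animals by eye in every kind of assay, subtract your values from the computer's, and let the sign tell you which way each assay errs.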